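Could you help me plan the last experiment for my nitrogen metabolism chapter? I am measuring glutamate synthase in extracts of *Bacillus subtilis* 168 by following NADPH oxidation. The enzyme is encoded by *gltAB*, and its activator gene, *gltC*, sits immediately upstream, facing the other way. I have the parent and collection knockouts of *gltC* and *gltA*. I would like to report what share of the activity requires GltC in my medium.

Ordinarily you would compare the collection mutant directly with its parent, but that assumes the deletion spared *gltA* and its control region. If it did not, activity could vanish regardless of GltC's role, in every replicate. I do not know whether your strain is affected, so establish that first.

Find the construction primers and place their homology arms on the parent genome, or sequence both cassette junctions. Check the replaced interval against current annotation on both strands, including promoters, ribosome binding sites and GltC binding sites.

If everything serving *gltAB* is intact, proceed. Otherwise, make a narrower deletion within *gltC* and sequence its junctions. Where control boundaries are uncertain, start one version just after the start codon and another farther inside. Agreement supports regulation, while disagreement suggests a local effect or residual GltC function.

Assay these beside the parent, the *gltA* knockout and an unrelated knockout with the same cassette. Your share is (parent − clean Δ*gltC*) / (parent − Δ*gltA*), assuming equal background NADPH oxidation. Finish by testing rescue with *gltC* alone on a plasmid.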